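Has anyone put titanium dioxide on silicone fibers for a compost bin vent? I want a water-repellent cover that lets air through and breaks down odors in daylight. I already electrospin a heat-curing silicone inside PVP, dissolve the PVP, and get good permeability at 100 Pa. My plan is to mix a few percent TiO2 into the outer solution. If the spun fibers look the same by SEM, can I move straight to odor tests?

Measure airflow on a fully washed piece first. With ZnO, your approach can turn silicone fibers into a film that passes almost no air, although only about 1 wt% oxide remains. SEM beforehand looks fine because you are seeing the PVP casing. Photocatalytic tests may not warn you either, since a sealed surface can still be active. Whether TiO2 does the same is unknown, so treat it as a risk to check.

I would finish the fibers and decorate them afterward. Use clean PVP, collect on mesh at 100 °C, bake at that temperature for 24 hours, and do three ethanol washes. For ZnO, you then soak the mat in a 0.1–0.35 mg/mL isopropanol suspension containing 4–14% of its weight in particles. For example, 6 mg for a 60 mg mat at 0.2 mg/mL takes 30 mL. Shine 365 nm light on it at 5 mW/cm² for two hours, rinse and dry.

Those settings are only a starting point for titania. Confirm that it stays attached, and compare permeability with several undecorated mats.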